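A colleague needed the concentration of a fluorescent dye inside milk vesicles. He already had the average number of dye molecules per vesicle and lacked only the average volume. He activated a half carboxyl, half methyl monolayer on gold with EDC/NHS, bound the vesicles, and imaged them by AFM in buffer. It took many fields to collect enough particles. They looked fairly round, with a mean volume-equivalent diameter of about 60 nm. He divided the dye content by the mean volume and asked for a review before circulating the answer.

Circulating this figure could overstate the dye concentration about eightfold. Vesicles on this kind of monolayer can come out at roughly half the diameter they show on a better surface, and volume goes as the cube. Hydrophobic contact and direct anchoring probably flatten them, and large ones may break or never bind. Converting to an equivalent sphere cannot recover those losses. Roundness is no defense, because fragments look round too, and the long search for particles is itself a warning.

The measurement should be repeated on poly-L-lysine/glutaraldehyde mica, which generally gives better capture and less flattening.

Treat freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde in water, then about 15 µL of sample in amine-free buffer. Allow 30 minutes for each, and wash well with pH 7.2 PBS after each. Leave the sample under PBS and image it within a day in tapping mode with a cantilever of about 0.1 N/m.

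Record height H and half-height width W for some 100 vesicles. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is tip radius and θ is tip half-angle. This holds for rounded objects much taller than r. Calculate each suspension diameter as d = (D²H)^(1/3).

Next, graph H/D against d. A falling trend means that larger vesicles are more flattened. Values around 0.6–0.7 are expected even on this mica and describe the attached state. Compare d with electron microscopy or light scattering of the same stock, allowing for scattering's bias toward large particles. Low coverage with an absent upper tail points to breakage or selective binding, whereas overly wide objects of normal height point to clumping. If these checks fail, test another surface and favor the one nearer the independent sizes. The comparison is essential because support for the mica preference is limited, and other gold coatings may behave differently.

Only then should he average the individual volumes, πd³/6, and recalculate the concentration, noting that these outer volumes include the membrane.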